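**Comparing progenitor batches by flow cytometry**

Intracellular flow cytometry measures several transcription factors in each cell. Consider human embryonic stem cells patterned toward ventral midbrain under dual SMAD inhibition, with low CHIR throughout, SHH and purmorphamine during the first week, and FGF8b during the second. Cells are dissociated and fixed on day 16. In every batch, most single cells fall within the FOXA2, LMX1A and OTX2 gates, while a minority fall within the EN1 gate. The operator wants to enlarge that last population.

Such profiles arise because the markers appear at different stages. FOXA2, LMX1A and OTX2 fill their gates before midbrain identity is complete, whereas EN1 can still depend on further Hedgehog stimulation. Maintaining purmorphamine can therefore move many cells into the EN1 gate and leave the other percentages unchanged. An operator who takes FOXA2 as proof of sufficient exposure, and adjusts only WNT or FGF8, will miss this.

Establish a reference culture in Neurobasal with B27, without feeders or serum replacement. Supply 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021 from day 0, dropping SB431542 on day 5. The right CHIR dose lowers OTX2 transcripts modestly without inducing GBX2. Introduce 2 µM purmorphamine and 100 ng/mL SHH on day 1, add 100 ng/mL FGF8b on day 9, and increase CHIR to 7 µM on day 11. Maintain these four through day 16.

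Alongside it, grow a sister culture that differs only in losing purmorphamine on day 7. Harvest both together, and repeat the pair in at least three differentiations. Thousands of events from one tube still represent one replicate.

Set gates with fluorescence-minus-one and negative-cell controls. Report EN1/LMX1A double-positive events as a fraction of all intact single cells, without first gating on FOXA2. Bulk RNA cannot replace this count, as it also rises when the same cells express more. Select the duration that reliably gives the largest fraction with FOXA2 and OTX2 intact, then refine harvest day and the CHIR increase one at a time.

Finally, exclude anterior hindbrain, which also expresses EN1, by confirming OTX2 co-expression and low GBX2 and KROX20. Verify EN1 and FOXA2 in matured TH-positive neurons. The benefit has had little independent replication and may be small where an early WNT boost already gives high EN1, so let the paired cultures decide.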